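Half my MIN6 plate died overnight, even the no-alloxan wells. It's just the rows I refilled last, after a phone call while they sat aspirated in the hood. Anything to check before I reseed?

Those rows almost certainly dried out. Aspirated wells can dry within a few minutes in hood airflow, and death that follows your refill order, including the no-alloxan wells, fits that very well. You don't need to replace your cells or reagents.

Before reseeding, take a quick look at the rows you refilled first and at your stock flask. If the untreated cells are attached in their usual clusters and the medium is clear and its normal colour, go ahead. Drying often leaves shrunken or ghostly cells, sometimes with survivors around the rim where a little liquid remained. The only other thing I'd check is whether you switched to a different bottle or tube of medium after the call. If so, try it on a spare well overnight or simply use the first one.

I'd repeat the whole plate rather than use the surviving half for data, since the rows in between may have been stressed without dying, which could shift their alloxan sensitivity. Seed at your usual density and give the cells about 48 hours to attach and reach 70 to 80% confluence. MIN6 cells do poorly when sparse, so if the flask is low, wait or seed fewer wells.

Next time, have the warm medium ready before you aspirate, and empty and refill just one or two rows at a time, pipetting gently down the wall. Leaving a small, consistent volume behind gives you some margin, provided you allow for it in the final concentration. If you're interrupted, get medium onto the cells and put the lid on first. It also helps to spread controls and doses across the rows, so a handling problem can't pass for a dose response.

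For the repeat, dissolve the alloxan in cold, mildly acidic vehicle immediately before use, because it lasts only minutes in warm neutral medium. Any stock that sat through the call should be discarded.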